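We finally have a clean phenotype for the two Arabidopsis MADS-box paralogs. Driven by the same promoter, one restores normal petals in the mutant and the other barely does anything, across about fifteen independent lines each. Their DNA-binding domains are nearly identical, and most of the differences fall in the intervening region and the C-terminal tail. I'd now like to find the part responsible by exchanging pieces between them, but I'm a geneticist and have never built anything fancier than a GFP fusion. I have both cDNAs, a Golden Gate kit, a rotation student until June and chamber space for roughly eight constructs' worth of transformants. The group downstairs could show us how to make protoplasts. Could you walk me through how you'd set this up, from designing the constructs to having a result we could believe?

I'd spend your eight slots on both parents and reciprocal swaps of the intervening region, the tail, and both together.

- Put scarless Golden Gate junctions in conserved stretches, keeping the K-domain helices intact. Remove internal enzyme sites silently, keep your proven promoter and sequence everything.
- Dip promptly, using heterozygotes if the mutant is sterile. Allow four to five months from dipping to scored T1 flowers, and skip protoplasts, which can't report petal rescue.
- Score about fifteen independent mutant-background lines per construct blind, and check transgene expression in buds.

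Believe a region when it confers rescue on the weak paralog and its reciprocal loses rescue at comparable expression, then confirm in T2. If even the double swap fails to transfer rescue, try the K domain next.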